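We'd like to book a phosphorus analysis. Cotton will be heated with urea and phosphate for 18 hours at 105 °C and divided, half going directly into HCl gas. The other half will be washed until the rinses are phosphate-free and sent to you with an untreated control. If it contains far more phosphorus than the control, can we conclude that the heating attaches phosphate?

A brief heating with no cleanup can pass leftover reagents into the next reaction, and your first half fits that description. Undercured, unwashed cotton turns irreversibly black within moments in HCl gas, even if dry and white, probably owing to urea residues. Curing until mass loss ends takes two to three days, so that half may well be lost.

To affect your answer, though, the gas would have to touch the material we analyze, and ours is removed beforehand. Send it as planned. Phosphorus well above the control after thorough washing would support the conclusion that phosphate attaches within 18 hours.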